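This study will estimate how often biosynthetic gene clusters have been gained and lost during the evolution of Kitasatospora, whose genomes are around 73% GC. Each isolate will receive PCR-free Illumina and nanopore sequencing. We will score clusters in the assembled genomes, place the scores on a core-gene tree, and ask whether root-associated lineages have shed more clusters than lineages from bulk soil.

Assembly omissions would masquerade as evolutionary losses. Above roughly 70% GC, short-read-first hybrids can lack whole clusters and over a tenth of the genome despite ample data. Cluster omission is established for Pseudonocardia with older nanopore reads, but laboratories' outcomes differ, so we will check every isolate.

We will assemble long reads independently, apply short-read polishing where required, and compare each result with its hybrid by nucleotide alignment. Read-supported clusters in either will count as present. Only absences shared by both assemblies and raw long reads will enter the model as zeros.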